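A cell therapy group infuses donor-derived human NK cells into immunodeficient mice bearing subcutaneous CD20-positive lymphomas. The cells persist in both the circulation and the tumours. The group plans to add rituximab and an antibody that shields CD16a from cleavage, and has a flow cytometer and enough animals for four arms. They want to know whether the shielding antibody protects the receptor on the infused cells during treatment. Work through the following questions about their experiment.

Question 1. Which sample should decide the matter, and why?

Blood NK cells should decide it. The tumour seems the natural choice, since the cells meet their targets there, but it can give the opposite answer. Infiltrating NK cells and macrophages can show lower CD16a even under a combination that restrains tumour growth. Surface levels depend on synthesis and internalisation as well as cleavage, and receptor engagement or cytokines such as TGF-β may lower them locally. That explanation remains unproven, but low tumour staining does not establish failure.

Question 2. How should the measurement be made?

Assign about 7–10 mice each to isotype, rituximab, blocker and the combination. Confirm that the anti-human CD16 staining clone does not compete with the blocker. At a fixed time during treatment, collect anticoagulated blood, lyse the red cells and stain promptly in the cold. Gate live human CD45⁺CD3⁻CD56⁺ singlets and exclude myeloid cells. Never define NK cells by CD16, which would discard those that have shed it. Set positivity with a fluorescence-minus-one control, and plot 100 × CD16a⁺ NK cells / all NK cells for every mouse.

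Question 3. What would count as success, and what if the answer is unclear?

Rituximab alone must first lower the blood value relative to isotype. The combination must then exceed rituximab alone. Estimate both differences in a pilot before fixing acceptance limits. The evidence for this pattern comes from a single cetuximab model, and some partner antibodies do not lower blood NK CD16a at all, leaving nothing to rescue.

If blood is ambiguous, stimulate NK cells with PMA and check that the blocker both preserves surface CD16a and reduces soluble CD16a. Cells expressing non-cleavable CD16a can reveal effects unrelated to shedding, since the blocker itself may slightly reduce staining.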